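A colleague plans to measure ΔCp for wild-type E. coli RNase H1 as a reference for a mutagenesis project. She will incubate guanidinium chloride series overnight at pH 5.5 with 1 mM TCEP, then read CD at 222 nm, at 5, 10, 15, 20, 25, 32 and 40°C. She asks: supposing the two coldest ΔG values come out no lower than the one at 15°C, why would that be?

She should expect exactly that. In these conditions the wild type's apparent ΔG plateaus below 15°C. The effect depends on one cysteine, C63, even with reducing agent present, and variants lacking that residue do not show it.

How C63 produces it is unknown. Unfolding might stop being two-state in the cold, but that idea hasn't been tested. The plateau survives overnight incubation, which still leaves room for slower equilibration. Seeing it in her own melts would not distinguish these explanations.

The consequence is clear, however. A Gibbs-Helmholtz curve cannot follow a cold plateau, so fitting all seven temperatures will flatten it and lower ΔCp. Every mutant comparison would inherit that shift, and each mutant needs its own cold points checked against its warmer curve.

Cutting at 15°C has precedent, although no accuracy comparison with the full fit backs it. It leaves her only five temperatures, so I would add melts at 28°C and 36°C. She should fit from 15°C up, report the two cold values separately, and state how much including them moves ΔCp.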